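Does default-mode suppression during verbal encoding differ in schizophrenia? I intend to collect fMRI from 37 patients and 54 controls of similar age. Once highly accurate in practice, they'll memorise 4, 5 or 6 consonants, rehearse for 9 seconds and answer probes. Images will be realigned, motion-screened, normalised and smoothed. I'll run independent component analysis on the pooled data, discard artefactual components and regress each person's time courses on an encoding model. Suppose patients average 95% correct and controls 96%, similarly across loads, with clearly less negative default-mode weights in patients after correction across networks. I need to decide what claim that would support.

The detail to notice is how closely accuracy matches, at 95% against 96%. Performance is a familiar difficulty in schizophrenia imaging, because people who are lost, guessing or disengaged may suppress the default-mode network less whatever their diagnosis. For that to explain this result, patients would need to be failing on a substantial share of trials. Here the gap is about one extra error per hundred probes, it doesn't widen with load, and everyone has practised to high accuracy beforehand. Even if suppression vanished entirely on those extra error trials, the average weight would shift by only around one percent. Both groups are evidently encoding and retaining the letters, so poorer performance is not a credible explanation for a clear group difference.

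The weights describe how each network's time course follows the encoding model. A negative weight means that activity falls during encoding, so a less negative one means weaker suppression. Running the decomposition on pooled data gives both groups a common network definition, and the difference survives correction across networks.

The result would support the claim that patients with schizophrenia show reduced default-mode suppression during verbal encoding compared with controls of similar age, even when they perform the task about equally well. I would report it in those terms, with the group weights, the effect size and its confidence interval, and accuracy at each load.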